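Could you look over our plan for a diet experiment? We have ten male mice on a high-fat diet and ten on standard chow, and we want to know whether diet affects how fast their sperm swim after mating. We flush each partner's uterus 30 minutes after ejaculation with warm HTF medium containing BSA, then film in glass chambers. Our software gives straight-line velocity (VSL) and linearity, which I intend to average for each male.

Change the chamber surface before you film. Expect roughly three quarters of freshly ejaculated mouse sperm to stick to glass by their heads despite BSA. Their tails keep beating, so software can count them as slow swimmers, and a diet that alters stickiness would seem to alter speed.

Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and let them dry. Assemble them with the coatings inward and 100 µm spacers, rehydrate with medium at 37°C, and drain the excess.

This coating is only a starting point, so divide a fresh uterine flush between coated and bare chambers. Epididymal sperm cannot serve as the test because they hardly stick anyway. Score motile cells by eye as free, intermittently attached or continuously attached. Accept the surface when about 10% or fewer attach and beating is undiminished.

Then film at your fixed 30-minute collection time, calculate VSL and linearity from tracks without attachment, and report each male's attached fraction. If that fraction differs between diets, check whether including those tracks changes your conclusion.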